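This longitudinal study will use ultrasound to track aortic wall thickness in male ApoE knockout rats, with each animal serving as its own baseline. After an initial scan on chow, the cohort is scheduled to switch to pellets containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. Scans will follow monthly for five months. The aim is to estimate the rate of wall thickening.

Most analysts would fit a mixed model and let it accommodate dropouts. Here there may be no second scan to model. Although wild-type rats withstand these pellets for months, an entire knockout cohort can die suddenly in the first two weeks, with pulmonary edema the apparent cause. Phasing the pellets in cannot be trusted to prevent this.

The design is therefore amended to use chow, unless its mild lesions are too small to image. In that case, a few knockouts will first complete at least four weeks on a 15% fat Paigen or cholate-free Western diet. This also checks susceptibility locally, since evidence across laboratories is mixed.

Staff will record breathing and activity at least twice daily, and lipids at entry, about day five and weekly. Sustained steep lipid increases will end feeding, and labored breathing will prompt euthanasia. Any edema or emboli at necropsy will exclude that diet.

Only then will the main cohort start, with continued surveillance and a parallel chow group. We will model thickness against time, diet and their interaction, with rat as a random effect, and confirm disease by aortic root histology.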